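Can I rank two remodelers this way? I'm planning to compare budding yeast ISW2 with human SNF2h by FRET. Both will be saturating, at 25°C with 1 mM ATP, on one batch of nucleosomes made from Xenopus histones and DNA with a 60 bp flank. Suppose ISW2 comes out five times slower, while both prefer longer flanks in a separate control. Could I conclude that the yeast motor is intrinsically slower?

Best answer. Your shared substrate is evolutionarily close to one enzyme's natural partner and much further from the other's. Whenever that happens, identical tubes may impose unequal handicaps. An enzyme given a foreign partner can work well below capacity, probably because it reaches its activated state less readily, and still respond normally to regulatory cues.

Frog histones closely resemble human ones, whereas yeast histones have diverged. Any penalty is therefore more likely to fall on ISW2, and you might credit the motor with a difference that belongs to the substrate. For ISW2 this is only a suspicion. But yeast INO80 runs about 45-fold slower on Xenopus than on yeast nucleosomes in the cold, with its flank preference intact. A much smaller effect would erase your gap, and your control wouldn't reveal it.

Histone species has to be part of the design, with each enzyme measured on its own histones. Make small, fully yeast and fully human batches on identical DNA. Run both enzymes on both under single-turnover conditions, for example 40 nM enzyme after confirming saturation and 10 nM nucleosomes, and fit exponentials. Yeast H2A, H2B and H3 with Xenopus H4 serve for INO80, but test that mixture against the all-yeast batch before using it for ISW2. Base your ranking on the matched rates.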